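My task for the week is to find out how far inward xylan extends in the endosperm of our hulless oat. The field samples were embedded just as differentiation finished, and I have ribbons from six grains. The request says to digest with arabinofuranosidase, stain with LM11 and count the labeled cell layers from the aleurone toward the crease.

Neighboring oat tissues hide their xylan to different degrees. Arabinose removal brightens the aleurone while leaving the next three or four layers nearly invisible, so my count would stop too soon. Alkali exposes those layers, probably by stripping acetyl esters. I'll therefore count on sections given 30 minutes of 2 M urea, a PBS rinse and NaOH, washed neutral before staining. My first try will be 0.1 M for 30–60 minutes at room temperature, adjusted until signal levels off with sections intact. Adjacent digested sections, imaged identically, will show what the enzyme misses.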